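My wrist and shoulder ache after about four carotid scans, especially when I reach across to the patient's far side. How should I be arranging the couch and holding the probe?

The reach is probably the main problem, because holding your arm out loads the shoulder and makes you bend your wrist and grip harder. I'd sit at the head of the couch, facing the patient's feet, so both sides of the neck are close.

1. Bring the patient to you. Have them lie right up at the head end, chin slightly raised and turned away from the side you're scanning. If you have to work from the side, move them to the near edge, and change sides for the other carotid if there's room.

2. Set your chair first, with feet and back supported. Then adjust the couch until your shoulder is relaxed, your elbow is bent to about 90 degrees and your upper arm is within 30 degrees of your body.

3. Support your forearm on the couch or a rolled towel, so your shoulder isn't carrying it throughout the scan.

4. Hold the probe loosely, with your fingers wrapped around its body rather than pinching it, and keep your wrist nearly straight. Carotids need very little pressure, so use plenty of gel. Use beam steering before bending your wrist to get the Doppler angle.

5. Put the monitor straight ahead, with its top at about eye level, and the controls within easy reach. Support the cable with a hook or arm brace, since its drag twists your wrist.

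6. Put the probe down while measuring frozen images, and take a minute or two to move between patients. Mix other work into the list if you can, and gradually learn to scan with either hand.

Ask a colleague to watch you scan the far side, as a raised elbow is hard to notice yourself. Tell your supervisor now, and see occupational health or a physiotherapist if the ache persists after a couple of weeks of changes, or sooner if you have tingling, numbness, weakness or night pain.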